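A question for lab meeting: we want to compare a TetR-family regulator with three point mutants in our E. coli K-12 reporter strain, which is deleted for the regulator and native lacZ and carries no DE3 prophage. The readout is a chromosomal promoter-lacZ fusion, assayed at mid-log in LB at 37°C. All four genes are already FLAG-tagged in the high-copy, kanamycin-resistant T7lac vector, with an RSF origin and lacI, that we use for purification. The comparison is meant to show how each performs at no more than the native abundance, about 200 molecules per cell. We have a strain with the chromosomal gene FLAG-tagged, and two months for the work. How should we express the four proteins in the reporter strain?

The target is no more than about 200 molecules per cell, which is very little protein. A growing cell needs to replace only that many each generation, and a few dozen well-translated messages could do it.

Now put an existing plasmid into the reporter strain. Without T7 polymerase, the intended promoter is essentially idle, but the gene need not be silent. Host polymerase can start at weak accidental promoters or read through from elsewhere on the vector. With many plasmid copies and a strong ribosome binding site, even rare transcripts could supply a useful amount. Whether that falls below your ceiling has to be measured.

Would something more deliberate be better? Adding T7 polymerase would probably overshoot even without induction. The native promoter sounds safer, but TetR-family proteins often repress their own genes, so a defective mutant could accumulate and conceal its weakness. A weak constitutive promoter on the chromosome avoids that feedback, at the cost of some construction.

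Is that cost justified? An RSF plasmid can reach roughly a hundred copies, so about two protein molecules per copy would use up your whole allowance. If the background is too high, IPTG offers no remedy, because relieving LacI repression can only be expected to raise it. I cannot calculate the actual level from these facts, but overshooting is a substantial risk. It would also matter, since surplus regulator can fill the operator and make a weakened mutant look normal. A single copy removes the multiplication by plasmid number and lets you choose the promoter strength. Two months should be enough to build four strains in parallel.

I would integrate each FLAG-tagged gene at the same neutral chromosomal site, behind an upstream terminator and an identical weak constitutive promoter. Use a quantitative FLAG blot of mid-log cultures against the chromosomally tagged strain to set wild type at or just below native abundance and confirm that no mutant exceeds it. I am confident in this approach, although the promoter strength may need one round of adjustment.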